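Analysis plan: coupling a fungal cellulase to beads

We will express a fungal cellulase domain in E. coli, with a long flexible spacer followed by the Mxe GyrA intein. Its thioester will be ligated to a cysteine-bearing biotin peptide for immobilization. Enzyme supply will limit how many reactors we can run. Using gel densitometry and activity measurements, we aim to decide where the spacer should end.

Normally a cleavage table would decide, but its favored Lys, Arg and Gln junctions often lose about half before harvest in flexible linkers, while disfavored Gly supplies ample fragment. This is known from one other protein, possibly reflects location rather than residue, and is inconsistent across laboratories, so we will check it with our cellulase. We will compare several spacer endings, pairing Gly with each original residue, quantify intact fusion at harvest, and ligate at equal concentrations. We will adopt the ending that gives the most active biotinylated enzyme per liter.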